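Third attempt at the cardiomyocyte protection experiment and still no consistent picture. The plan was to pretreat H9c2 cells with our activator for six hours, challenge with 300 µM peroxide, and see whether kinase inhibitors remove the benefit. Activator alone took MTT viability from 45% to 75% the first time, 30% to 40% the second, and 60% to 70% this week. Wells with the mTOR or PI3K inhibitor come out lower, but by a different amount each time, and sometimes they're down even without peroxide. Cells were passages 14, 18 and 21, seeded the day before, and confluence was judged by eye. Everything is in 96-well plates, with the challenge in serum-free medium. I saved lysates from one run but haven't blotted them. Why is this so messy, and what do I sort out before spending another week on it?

Most likely the injury itself varies, since peroxide toxicity depends steeply on cell density. Your activator helped all three times, but against a baseline of 30% to 60%. The inhibitors also lower MTT signal by themselves, which can mimic lost protection.

- Seed counted cells, around 5,000 to 10,000 per well, from a narrow passage range, and avoid edge wells.
- Titrate freshly diluted peroxide from 100 to 600 µM, aiming for 50% viability. Use pyruvate-free medium, because pyruvate destroys peroxide.
- Blot your lysates for phospho-Akt and phospho-S6K to check the drugs act, then find the lowest effective inhibitor doses.

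Once two peroxide titrations agree, run each inhibitor with and without activator and peroxide, comparing protection against its own controls. If inhibitors still depress MTT, switch to LDH release.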